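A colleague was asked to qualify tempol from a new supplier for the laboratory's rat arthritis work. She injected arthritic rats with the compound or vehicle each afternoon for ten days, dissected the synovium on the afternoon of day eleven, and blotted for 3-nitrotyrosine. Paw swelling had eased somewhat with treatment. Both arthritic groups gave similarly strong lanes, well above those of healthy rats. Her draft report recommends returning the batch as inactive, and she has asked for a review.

A 3-nitrotyrosine signal can rebound completely between doses of a short-acting antioxidant. In inflamed mouse skin, tempol lowers it within half an hour, yet a day later it looks untreated, despite improving pathology. Rapid replacement of nitrated proteins after the drug clears is a plausible but untested explanation. These joints were sampled a full day after dosing, so an active batch and an inactive one could have produced the same blot. The recommendation is premature.

The assay does separate arthritic from healthy tissue and can stay as it is. The collection should be repeated about 30 minutes after an injection, with swelling measured beforehand. Vehicle rats need identical timing, injections should be staggered, and tissue should be frozen immediately. Whole-lane signal, relative to a loading control, should then be compared between groups, ideally including a trusted batch.

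Because the timing comes from sparse evidence in another species and tissue, she should first use trusted tempol to pilot 30 minutes, a few hours and just before the next dose. She can then judge the new batch at an interval where suppression is visible.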